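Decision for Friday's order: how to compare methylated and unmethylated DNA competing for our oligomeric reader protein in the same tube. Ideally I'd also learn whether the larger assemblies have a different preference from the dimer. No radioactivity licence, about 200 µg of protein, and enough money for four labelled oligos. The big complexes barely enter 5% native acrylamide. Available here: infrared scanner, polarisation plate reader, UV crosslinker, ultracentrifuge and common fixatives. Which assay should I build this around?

I'd build it around two-colour competition, read on the infrared scanner, piloting both native agarose and SDS-PAGE of fixed samples. Agarose admits the large complexes, SDS-PAGE sizes them better, and each band's colour ratio gives that assembly's preference.

- Friday's order is one sequence, methylated and unmethylated, each with a 700 or 800 nm dye. Those four oligos allow a dye swap. I also need unlabelled complements, including a methylated one to avoid hemimethylation.
- I'll premix 5 nM of each duplex, add roughly 10 nM to 2 µM protein in 20 µl, and incubate for 30 minutes.
- A thin 1% agarose gel in cold 0.5× TB at about 5 V/cm is a sensible start. I'll load with Orange G because bromophenol blue fluoresces. If the assemblies smear or merge, I'd try a composite gel of 0.5% agarose and 2.5% acrylamide, then fixed samples.
- Preference is each band's methylated to unmethylated ratio divided by the same ratio for free DNA, using lanes where both probes remain partly free.

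I'll fix half of each reaction with 0.025% glutaraldehyde in HEPES for 20 minutes and run it unheated on a 4 to 12% SDS gel at 4°C, keeping free DNA on the gel. Although glutaraldehyde reacts poorly with DNA, a fixed oligomer such as p53 can retain a short duplex in SDS. Our protein may not, so I'll compare fixed, unfixed and probe-only lanes, and adopt this gel if DNA is retained and the overall preference matches agarose. UV crosslinking is less attractive because methylation could alter capture efficiency.

Polarisation with unlabelled competitors is better for overall affinities, but needs a dye the reader can detect and can't separate assemblies. For anything still stuck in the well, my fallback is a sucrose gradient, scanning the fractions in both channels.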